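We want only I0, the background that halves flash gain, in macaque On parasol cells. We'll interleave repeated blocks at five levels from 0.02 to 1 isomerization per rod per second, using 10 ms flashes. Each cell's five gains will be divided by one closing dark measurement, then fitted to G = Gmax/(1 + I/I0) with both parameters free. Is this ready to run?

Your baseline comes after the treatments, and living tissue often carries their effects forward. In these cells, light appears to loosen a nonlinear suppression of weak dark responses. Your closing value may therefore exceed the original dark gain and lower every normalized point. That would matter if you reported gain relative to darkness or used it to judge drift.

However, all five points share one divisor, and Gmax is free. Changing that divisor rescales Gmax and leaves I0 exactly where it was. The dark value is not itself a fitted point, so it cannot bend the curve.

Run the plan as written, fit each cell's five gains, and report I0.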